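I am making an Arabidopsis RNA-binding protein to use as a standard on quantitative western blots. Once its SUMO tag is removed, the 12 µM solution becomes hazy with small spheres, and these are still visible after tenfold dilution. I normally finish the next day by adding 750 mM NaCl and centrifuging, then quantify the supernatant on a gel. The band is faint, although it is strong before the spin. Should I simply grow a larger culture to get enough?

A larger culture would mostly give you a larger pellet. Your protein appears to stay condensed despite salt and dilution. Yeast Edc3 and Pat1 do this too, yet dissolve in arginine. Whether your plant protein will follow them needs testing.

Start with fresh digests, because condensates can become harder to dissolve over a day, and your old pellets may be beyond rescue. Cleave small portions at 12 µM, leaving the rest tagged. Within an hour of the haze appearing, add pH-adjusted arginine to 0, 50, 100, 250, 500 and 750 mM, with equal final protein concentrations. Run salt and glycerol alongside, in case they work on young droplets.

Check by microscopy, then centrifuge. For each tube, divide the supernatant band intensity by that of an equal volume taken before spinning. Take the lowest additive concentration that recovers nearly everything. If your protease tolerates it, cleave the main batch in that buffer, and keep the additive in all later steps. Quantify the standard that day, and check for aggregates before trusting it.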